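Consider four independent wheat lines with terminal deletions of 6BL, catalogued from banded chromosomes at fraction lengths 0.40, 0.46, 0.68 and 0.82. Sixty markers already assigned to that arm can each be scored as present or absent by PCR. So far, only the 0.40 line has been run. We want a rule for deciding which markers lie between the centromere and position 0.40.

A clean break at b retains a marker at x exactly when x < b. Hence x < 0.40 implies presence in all four lines.

Breakage can also leave a distal fragment reattached, unseen by banding. Presence in one line therefore means either x < b or residence on that fragment. Independent lines are unlikely to share the fragment, which separates these cases.

So run all four and call only (+, +, +, +) proximal. A repeatable (+, −, −, −) points beyond 0.82. Since catalogued b values are estimates, choose the line order that minimizes positives followed by negatives.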